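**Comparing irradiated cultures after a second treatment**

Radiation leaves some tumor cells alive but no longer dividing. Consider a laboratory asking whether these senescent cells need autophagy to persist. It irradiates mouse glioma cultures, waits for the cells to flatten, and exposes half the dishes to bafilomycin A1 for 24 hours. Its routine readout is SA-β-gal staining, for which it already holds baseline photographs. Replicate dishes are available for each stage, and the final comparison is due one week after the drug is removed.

A hurried count of blue cells may credit the drug with a clearance that never happened. SA-β-gal staining depends on a lysosomal enzyme and can be nearly absent a full week after bafilomycin, while enlargement and arrest markers persist. Every definition that requires the stain inherits this error, however many other markers it includes. Bright LysoTracker fluorescence does not establish that the stain has recovered, and drug-induced granularity makes side scatter a poor replacement.

Senescence should therefore be scored from DNA content, size and arrest. Sample unirradiated cultures and both irradiated groups before drug addition, at removal and at the endpoint, counting the cells in every dish. Fix the harvested adherent cells in 70% ethanol and stain with propidium iodide plus RNase. Acquire 10,000 or more events with DNA on a logarithmic scale, excluding doublets while preserving giant cells. Align the histograms on the control G1 peak and hold the 2C, 4C, 8C and 16C gates constant. Then calculate:

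Polyploid fraction = cells above 4C ÷ intact single cells

Polyploid cells per dish = polyploid fraction × cell count

Both values are needed, since a drug that holds back diploid regrowth raises the first without necessarily changing the second.

Next, image sister wells after 24 hours in EdU. A cell qualifies when it lacks EdU and exceeds the control 95th percentile in both size and p21. This measurement takes priority where radiation produces little polyploidy, because ploidy overlooks arrest at 2C or 4C. Support it with secretion per cell of VEGF and, since mice lack IL-8, a chemokine such as CXCL1. Measure death as well, as it can accompany inflammatory secretion.

Support for this approach comes largely from one human colon cancer line, and the stain's recovery time is unknown. Ploidy remains a proposed proxy. Validate the imaging score against SA-β-gal in the radiation-only group, and treat an isolated loss of staining after bafilomycin as probable interference. Finally, monitor regrowth, because some polyploid cells produce dividing progeny.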